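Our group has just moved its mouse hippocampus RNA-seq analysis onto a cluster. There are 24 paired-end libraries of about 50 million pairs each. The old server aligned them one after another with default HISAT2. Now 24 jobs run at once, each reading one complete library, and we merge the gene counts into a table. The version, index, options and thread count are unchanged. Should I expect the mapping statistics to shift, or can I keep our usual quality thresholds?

You can keep your thresholds, and you should expect essentially the same statistics.

Parallel work becomes a concern with HISAT2 when reads from a single library are shared among independent processes. Each then learns only some of that library's splice sites and apparently overlooks alternative placements, which makes some multimappers appear unique. In your arrangement, every process still receives a complete library, just as it did on the server. It has the same junction evidence, and joining count columns afterwards cannot affect alignment.

Carry on with your normal plan. First, verify that all 24 jobs exited successfully and that each log reports the expected number of input pairs. Next, apply your existing limits for alignment rate and unique fraction, and examine any outlying library for poor read quality or contamination. Count genes with the same annotation and strand setting as before, and make sure the table's columns match your sample sheet. Then normalise, inspect sample clustering and test for differential expression. The move calls for no extra realignment or correction.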